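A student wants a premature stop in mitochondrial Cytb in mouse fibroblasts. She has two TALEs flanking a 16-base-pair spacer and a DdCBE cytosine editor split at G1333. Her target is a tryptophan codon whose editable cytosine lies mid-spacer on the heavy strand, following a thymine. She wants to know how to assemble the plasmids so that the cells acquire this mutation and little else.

**1. Why not assign the deaminase halves arbitrarily, as usual?**

Their placement influences which strand is edited, so a good site can edit poorly.

**2. Where should they go?**

Put G1333-C on the TALE recognizing the strand opposite the cytosine, here the light strand, and G1333-N on the heavy-strand TALE. Evidence is limited, so check the swapped pair too.

**3. What if other mitochondrial cytosines get edited?**

Lower expression with a 3′ hammerhead ribozyme, T2A linkage of the monomers, or both. Off-target editing can drop to about background. Recheck target editing, which may also fall.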